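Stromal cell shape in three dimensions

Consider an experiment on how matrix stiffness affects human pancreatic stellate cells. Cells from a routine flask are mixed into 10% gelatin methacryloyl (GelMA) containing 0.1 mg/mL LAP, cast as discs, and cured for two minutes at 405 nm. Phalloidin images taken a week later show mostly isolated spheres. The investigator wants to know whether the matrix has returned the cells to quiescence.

Scoring these spheres as quiescent risks counting dying cells as resting ones. Illuminated LAP can kill stellate cells at doses considered gentle, probably through the radicals that set the gel. Shape therefore means little until live/dead staining has established viability.

Antioxidants in the precursor can hinder gelation, so protection is loaded into the cells beforehand. Just before harvest, incubate them for two hours at 37 °C in medium with 5 mM N-acetylcysteine (NAC), diluted from a 1 M stock at pH 7. Wash three times with PBS, detach, pellet, and resuspend at one million cells/mL in the precursor. Cure promptly, starting with 5.5 mW/cm² for 120 seconds, and culture in ordinary medium. Cast discs without pretreatment alongside.

Protection is partial, but pretreated cells should form star-shaped networks by day 7. To assess activation, compare ACTA2, CTGF, IL6 and LIF expression with monolayers, remembering that similar levels do not prove quiescence. Support is limited to one week in gels of roughly 10–20 kPa, so softer discs need their own viability checks.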